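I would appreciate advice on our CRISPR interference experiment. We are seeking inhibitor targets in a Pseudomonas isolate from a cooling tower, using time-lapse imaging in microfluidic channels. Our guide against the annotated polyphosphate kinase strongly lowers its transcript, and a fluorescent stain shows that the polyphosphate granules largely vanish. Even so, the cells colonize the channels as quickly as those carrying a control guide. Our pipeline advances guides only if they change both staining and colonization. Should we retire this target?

These data arise from a guide that silences one locus and a stain that reports polyphosphate from every source. An unsilenced enzyme could contribute little staining yet drive colonization. Your pipeline would discard that enzyme too, just as it would miss PPK1A in Acinetobacter baumannii, which affects biofilm while PPK1B dominates the pool.

First, remove the staining requirement. Find all PPK1 and PPK2 homologs by protein similarity, design a specific guide for each, and verify each knockdown. Record staining and colonization independently, using matched colony variants and passages. Combine guides if no single one has an effect.

Then expose every line to vehicle or an inhibitor validated on each purified enzyme, at a dose that leaves growth intact. Use two-way ANOVA, colonization = guide + treatment + guide × treatment, with Tukey comparisons. The relevant knockdown should resemble the treated control and respond little further, although incomplete silencing can leave some response. Exclude an imaging floor and confirm with an independent guide.

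Other laboratories report mixed outcomes, so check your isolate before retiring the family.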